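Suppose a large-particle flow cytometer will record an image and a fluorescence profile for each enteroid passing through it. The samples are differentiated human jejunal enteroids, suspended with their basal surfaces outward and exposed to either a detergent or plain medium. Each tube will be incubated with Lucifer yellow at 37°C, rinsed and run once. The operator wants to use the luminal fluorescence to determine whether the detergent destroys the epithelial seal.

**1. Can the operator gate fluorescent lumens as damaged?**

No. Enteroids of this type accumulate Lucifer yellow and hold it behind intact junctions, so that gate would capture healthy ones. A dark lumen is also ambiguous, since it either never loaded or emptied during rinsing.

**2. What should replace the single run?**

The operator should test whether loaded dye stays in. Give the enteroids 100 µM dye for 30 minutes at 37°C, then wash three times in dye-free medium containing calcium. Keep them warm and run aliquots at 30, 60 and 90 minutes after dye addition, recording the bright fraction and luminal intensity against background. Open the junctions in a parallel loaded tube with 2 mM EDTA for 30 minutes. Laboratories get differing results on accumulation, so try this on unexposed enteroids first.

**3. How does that comparison determine the scoring?**

If controls stay dark while in dye and fill only after EDTA, score exclusion. If they stay bright after washing and dim with EDTA, score retention, and read loss of dye with detergent as gross disruption.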